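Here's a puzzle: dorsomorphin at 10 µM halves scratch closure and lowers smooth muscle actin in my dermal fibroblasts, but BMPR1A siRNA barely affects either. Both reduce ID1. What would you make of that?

My best bet is that dorsomorphin is reducing closure and actin through something other than BMP signaling. Both treatments lower ID1, yet only the drug gives the phenotype, and at 10 µM it inhibits many kinases. I'd consider three explanations, in this order.

1. The drug is hitting other targets. These include AMPK, PDGF receptors and, at high doses, TGF-beta signaling, which is a major driver of smooth muscle actin. Slower growth or mild toxicity could also delay closure. Lower the dose or switch to the more selective DMH1.

2. Another BMP receptor is covering for BMPR1A. Dorsomorphin also blocks ACVR1 and BMPR1B, so it may suppress the pathway more completely. Knock down ACVR1 alongside BMPR1A.

3. The knockdown is too weak or too brief. ID1 responds quickly, whereas actin protein turns over slowly. Aim for at least 80% knockdown, scratch 48 to 72 hours after transfection, and measure ACTA2 mRNA as well as protein.

The quickest way to separate these is to run dorsomorphin at 0.3, 1, 3 and 10 µM beside DMH1 at 1 µM, LDN-193189 at 100 nM and your siRNA, with matched vehicle and nontargeting controls. Keep LDN low, since it also loses selectivity. Measure phospho-Smad1/5 and phospho-Smad2 after an hour of drug, ID1 at about four hours, closure at 16 to 24 hours and actin at 48 to 72 hours. Count live cells in parallel wells so that poor growth doesn't pass for poor migration.

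If the other inhibitors suppress ID1 as deeply as 10 µM dorsomorphin but spare closure and actin, the effect is off-target. If phospho-Smad2 also falls, see whether 10 µM SB431542 reproduces the phenotype. If all three BMP inhibitors work in step with ID1 suppression, pursue the double knockdown.

Because those compounds are chemically related, I'd confirm any positive or ambiguous result with combined SMAD1 and SMAD5 knockdown before calling it BMP dependent.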